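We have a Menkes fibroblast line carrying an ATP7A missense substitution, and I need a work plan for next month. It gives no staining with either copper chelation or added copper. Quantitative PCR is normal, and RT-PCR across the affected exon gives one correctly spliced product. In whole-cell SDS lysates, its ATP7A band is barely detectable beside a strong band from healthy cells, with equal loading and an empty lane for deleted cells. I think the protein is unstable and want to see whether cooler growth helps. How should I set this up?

Go ahead with the temperature experiment, because instability is the right working explanation. An empty image would not have been enough. Endogenous ATP7A is seen mainly when concentrated in the trans-Golgi network, so a line with normal RNA can look blank while holding a full complement of dispersed protein. Your whole-cell lysate, though, contains ATP7A wherever it resides, and the band is nearly gone. The protein really is scarce, and your RNA results exclude low transcript and exon skipping as explanations.

1. Seed matched flasks of patient and healthy fibroblasts at similar passage and density. Keep ATP7A-deleted cells as the negative control.

2. Grow one set at 37 °C and the other at 30 °C for the same period, in the same medium. Harvest at comparable confluence, bearing in mind that the cooler cultures grow more slowly.

3. Prepare whole-cell lysates as before and run equal amounts from both temperatures on the same blot. Use an exposure that does not saturate the bands.

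4. Normalise each ATP7A band to its loading control. Express the patient value as a fraction of the healthy value at the same temperature, and repeat with independent cultures.

5. Interpret more patient protein at 30 °C as support for a folding defect. If nothing changes, instability remains possible, because cooling does not rescue every misfolded protein.

6. Assess function separately by expressing the variant cDNA in yeast lacking Ccc2. Include wild-type ATP7A and empty vector, check expression, and measure growth under iron limitation. Poor growth says little about pump activity if the protein is also scarce in yeast, and rescue does not prove that patient cells make active protein.

For now, describe the line as having greatly reduced ATP7A despite normal transcript, consistent with instability. These culture results cannot predict the patient's response to treatment.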